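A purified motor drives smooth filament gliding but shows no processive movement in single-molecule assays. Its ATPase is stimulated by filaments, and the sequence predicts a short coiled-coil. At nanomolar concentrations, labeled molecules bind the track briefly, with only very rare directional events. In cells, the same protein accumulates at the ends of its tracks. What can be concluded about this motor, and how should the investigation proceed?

This is an active motor that works in teams, but whether it can be processive remains open. Gliding doesn't require processivity, and accumulation at track ends could reflect transport, direct end binding or retention by a partner.

My best bet is that the short coiled-coil dimerizes weakly, leaving mostly monomers at nanomolar concentrations. The rare runs would then be dimers, which cargo binding or high local concentration could stabilize in cells. Next comes autoinhibition, which surface attachment can relieve in gliding assays. It could also be inherently nonprocessive and work in clusters.

First, measure its oligomeric state by mass photometry at 10 to 50 nM, and compare the brightness and bleaching steps of moving and briefly bound spots. Try diluting a concentrated stock, around 10 µM, immediately before loading, since dimers formed there may last long enough to run. That depends on their unknown lifetime, so compare with a sample left diluted. Then hold labeled motor near 1 nM and add unlabeled motor up to about 1 µM. More runs would support concentration-dependent assembly.

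Next, fuse a leucine zipper in register with the coiled-coil if it is parallel, or through a flexible linker if antiparallel, and compare its speed with any native runs. Robust runs would show that a dimer can walk, though not that it does so in cells. If tail removal activates it instead, autoinhibition is likely. If neither helps, couple several motors on a scaffold and find how many sustain movement. Keep ionic strength constant throughout, since low salt alone can lengthen runs.

Finally, add candidate cargo adaptors in vitro, and test whether ATPase-dead and coiled-coil mutants still reach track ends in cells lacking the endogenous motor.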